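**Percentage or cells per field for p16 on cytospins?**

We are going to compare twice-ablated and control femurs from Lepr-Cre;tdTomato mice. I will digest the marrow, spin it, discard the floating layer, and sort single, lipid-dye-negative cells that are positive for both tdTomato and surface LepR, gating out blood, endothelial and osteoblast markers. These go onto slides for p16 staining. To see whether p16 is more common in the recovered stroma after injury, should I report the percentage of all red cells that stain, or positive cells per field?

Use the percentage of all red cells. Cells per field depends on how many you load and how evenly they land.

Treating every red cell as stroma causes trouble in sections of repeatedly injured, fatty marrow. Adipocytes there retain the lineage label and can account for most of the p16, and osteoblasts are labeled as well. Your preparation removes both and selects cells that currently display LepR. The red cells on your slides are therefore already the population you want, and one combined count answers your question.

Stain both groups in the same batch, include a nuclear dye, and set one threshold using a negative staining control. On coded slides, count intact red cells and note how many are p16-positive. Divide the positives by the total and multiply by 100, giving one value per mouse. Then compare the injured mice with the controls.

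If the percentage is higher after injury, report that p16-positive cells are more frequent in the recovered stroma.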